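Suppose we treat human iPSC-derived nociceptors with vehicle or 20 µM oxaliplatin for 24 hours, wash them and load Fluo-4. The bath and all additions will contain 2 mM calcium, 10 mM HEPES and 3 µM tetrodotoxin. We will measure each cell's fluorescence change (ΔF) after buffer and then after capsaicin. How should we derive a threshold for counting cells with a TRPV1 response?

Begin with what a buffer reading contains. If it is a small offset plus roughly normal noise, with mean m and standard deviation s, only about one inactive cell in a thousand exceeds m + 3s.

That argument fails when buffer activates cells, as it does in one human nociceptor line after a day in 20 µM oxaliplatin. If a fraction p responds with size A, the mean becomes m + pA and the variance becomes s² + p(1 − p)A². The threshold climbs and hides any agonist responses beneath it. One would then cap it at a calibrated ceiling and list buffer responders separately, a workable repair whose gain is uncertain.

Here, however, every solution contains 3 µM tetrodotoxin. This abolishes those buffer responses, whatever triggers them, and leaves TRPV1 responses intact. Setting p = 0 removes both extra terms and returns us to m + 3s.

Calculate that ordinary threshold from each well's buffer readings, and count the cells whose capsaicin ΔF exceeds it.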